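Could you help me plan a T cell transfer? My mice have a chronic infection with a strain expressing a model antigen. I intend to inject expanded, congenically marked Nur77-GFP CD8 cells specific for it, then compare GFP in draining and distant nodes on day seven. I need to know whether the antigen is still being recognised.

Make division your deciding readout, and compare it with time-matched mice carrying the parental strain. In expanded cells, GFP at a week can miss even a severalfold difference in dye dilution.

Apply CellTrace Violet just before injection. Among congenically gated donors, find the percentage as dim as host CD8 cells, then subtract the parental mean for each node type. A reproducible excess indicates recognition. Distant nodes may be equally positive despite scant pathogen DNA, so they cannot be controls.

The GFP evidence is limited, so test whether it separates your infections.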